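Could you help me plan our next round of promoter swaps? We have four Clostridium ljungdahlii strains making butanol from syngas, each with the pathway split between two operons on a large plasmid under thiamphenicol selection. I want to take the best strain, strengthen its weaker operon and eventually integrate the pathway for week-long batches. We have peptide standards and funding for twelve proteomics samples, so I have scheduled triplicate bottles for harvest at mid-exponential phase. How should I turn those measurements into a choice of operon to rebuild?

Move the harvest to early stationary phase first. Strains that look alike during early growth can diverge later, and plasmid expression can fade even under selection. Your scheduled samples could have you rebuilding the wrong strain.

1. Follow optical density, pH and butanol in pilot bottles to locate each strain's plateau.
2. Spend your twelve samples on triplicates taken as each strain reaches that plateau, before density falls. Keep gas available so that starvation does not set the timing.
3. Use the same antibiotic exposure and pH regime throughout, since either can shift the comparison.
4. Take 15–50 mL per culture, using more for thinner cultures. Chill, pellet at 4,000 × g for 10 minutes at 4 °C, and store at −80 °C. Save the supernatant for product analysis.
5. Quantify each enzyme against your standards in nanograms per microgram of soluble protein. Include a native carbon-fixation enzyme as a benchmark, without assuming it stays constant.
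6. Sum the whole pathway to rank strains, then sum each operon to find your candidate for rebuilding. A good total can conceal a weak operon.
7. If more funding appears, add early exponential samples and divide late abundance by early abundance. A ratio clearly below one indicates fading, which a late sample alone cannot distinguish from consistently weak expression.
8. Compare your ranking with final titers, and follow the titers if they disagree. Where expression is low, test for plasmid loss or deletions before ordering promoters.
9. Repeat the comparison after integration, because the ranking may change.

The evidence for this timing is thin, its link to titer is correlative, and using it to rank plasmids in bottles is an extrapolation. The titer check tells you whether it holds for your strains.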